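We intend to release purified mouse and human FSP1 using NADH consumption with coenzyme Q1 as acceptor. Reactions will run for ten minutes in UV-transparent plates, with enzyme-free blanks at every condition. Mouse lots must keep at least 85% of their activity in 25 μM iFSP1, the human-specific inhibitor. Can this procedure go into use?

Background NADH oxidation is covered by your blanks. I am less comfortable with a pass mark taken from an inhibitor's description. Selectivity reported in cells can amount to a modest dose window with purified enzymes, and beyond it the "resistant" one slows too. Your mouse lots could then fail while being perfectly good.

With resazurin as acceptor, iFSP1 does inhibit mouse FSP1, with an IC50 of roughly 13 μM versus 0.33 μM for human. Both are substantially inhibited at 25–30 μM, and they are best distinguished around 2 μM. Since the reason is unknown, coenzyme Q1 may behave differently, and only a titration will tell.

Hold the procedure until you have curves for verified lots of both, spanning 0.01–100 μM where soluble, at fixed NADH and coenzyme Q1. If both respond, use the geometric mean of their IC50 values. Then replace the 85% rule with nonoverlapping limits from independent reference runs.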